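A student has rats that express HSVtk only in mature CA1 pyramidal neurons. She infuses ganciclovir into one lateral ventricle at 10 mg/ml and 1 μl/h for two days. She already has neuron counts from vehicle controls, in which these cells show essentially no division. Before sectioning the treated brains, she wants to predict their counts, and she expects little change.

**1. How does cell loss arise in such experiments?**
Ganciclovir mainly kills HSVtk-expressing cells that divide.

**2. When does resting division underestimate that loss?**
It does so when survivors divide to replace dead neighbors. This probably explains why the same infusion can remove over 99% of hippocampal NG2 glia in NG2-HSVtk rats.

**3. What should she predict?**
Her targets are mature neurons, which cannot divide to fill gaps. The usual estimate holds: control density × (1 − dividing fraction), or roughly control density. Ablation results vary between labs, so she should confirm by counting.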